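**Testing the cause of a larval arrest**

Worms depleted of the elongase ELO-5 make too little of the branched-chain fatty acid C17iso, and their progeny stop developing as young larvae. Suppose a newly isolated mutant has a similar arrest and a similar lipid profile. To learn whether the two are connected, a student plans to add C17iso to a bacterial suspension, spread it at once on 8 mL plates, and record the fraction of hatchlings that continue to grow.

The supplement should be bought as C17iso methyl ester. With this feeding route, a free fatty acid can leave a defect uncorrected even though the deficiency causes it. A sodium salt offers no assurance, since acid and salt become the same species in buffer. Esters may enter membranes more readily, but this explanation remains untested.

Prepare a 100 mM ethanol stock and freeze it under inert gas. A suitable starting dose for this ester is 100 µM, reckoned over the whole agar volume:

Stock volume = target concentration × agar volume ÷ stock concentration.

An 8 mL plate therefore takes 8 µL. Blend this into the bacteria immediately before spreading, and give control lawns 8 µL of ethanol. Compare development at a fixed time, adjusting the dose if necessary.

Continued arrest is informative only once C17iso or its products have been measured in washed animals. Direct comparisons of chemical forms are scarce, so parallel free-acid plates are needed to establish whether form matters for this mutant.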